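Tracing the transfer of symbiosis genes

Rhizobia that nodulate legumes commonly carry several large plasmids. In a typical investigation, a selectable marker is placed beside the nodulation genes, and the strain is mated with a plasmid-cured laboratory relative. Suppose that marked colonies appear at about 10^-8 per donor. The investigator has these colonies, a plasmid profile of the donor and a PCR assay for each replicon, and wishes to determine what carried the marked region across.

The most important decision is how to allocate the colonies. Near or below 10^-7 per donor, transconjugants may contain fusions or other rearrangements, and the recipient can influence which are recovered. Exhaustive typing in one strain can therefore give a consistent but incomplete answer. This can happen even among recA⁻ laboratory E. coli, but support is limited and uneven, so verify it for the rhizobia at hand.

1. Cross about four independent donor cultures with each of three counterselectable recipients of different lineages.
2. Screen 20–30 colonies per recipient for the marker and all replicons. Compare recipients, adding another if they differ.
3. Resolve representative structures against the donor's by plasmid sizing and restriction analysis, or by long reads.
4. Introduce each product into a common plasmid-free host, by transformation where size permits, and re-mate into common and original recipients. Sharply increased transfer suggests that a rare rearrangement preceded efficient conjugation.
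5. Confirm any helper requirement by testing the original plasmid with no helper, an intact helper and a transfer-defective one, recording detection limits.

The proportions recovered should not be read as rates in soil.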